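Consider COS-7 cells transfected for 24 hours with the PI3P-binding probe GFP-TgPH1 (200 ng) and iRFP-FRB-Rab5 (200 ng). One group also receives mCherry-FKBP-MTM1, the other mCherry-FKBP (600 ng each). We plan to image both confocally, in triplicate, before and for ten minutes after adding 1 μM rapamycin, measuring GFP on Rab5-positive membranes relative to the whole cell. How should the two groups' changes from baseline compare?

Rapamycin joins FKBP to FRB, recruiting either mCherry fusion to Rab5 endosomes. There, MTM1 dephosphorylates PI3P, removing the probe's binding site. Could rapamycin or crowding displace the probe instead? Both groups receive rapamycin and recruit a fusion protein, so those effects would show in the control. The MTM1 fusion is larger, but it would have to coat much of the membrane to exclude a small, rapidly exchanging probe, whereas each enzyme destroys many lipid molecules.

Endosomal GFP relative to the whole cell should therefore fall markedly within minutes with mCherry-FKBP-MTM1, as the probe moves into the cytosol, and stay near baseline with mCherry-FKBP.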